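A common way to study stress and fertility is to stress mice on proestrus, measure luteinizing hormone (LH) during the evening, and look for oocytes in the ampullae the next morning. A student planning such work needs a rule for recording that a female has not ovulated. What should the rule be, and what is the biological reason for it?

Record ovulation as undetected by collection only after teasing open both oviducts completely and finding nothing. Although most stressed females with flat LH and empty ampullae lack oocytes, an occasional one holds them nearer the uterus, where ampullary inspection misses them.

The observation comes from very few animals of one strain, and the biological reason is unknown. Transport may have accelerated, or ovulation may have come early. Sampling during stress shows no early surge, but has not excluded one in the affected mice. Report these females separately, with timing unconfirmed.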